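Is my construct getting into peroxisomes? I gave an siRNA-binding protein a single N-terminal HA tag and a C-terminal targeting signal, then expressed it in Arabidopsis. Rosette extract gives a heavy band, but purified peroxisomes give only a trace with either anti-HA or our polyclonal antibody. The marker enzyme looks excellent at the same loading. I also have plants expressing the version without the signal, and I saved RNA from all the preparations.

Probe your saved RNA for a known siRNA partner, and judge import by that. HA-tagged proteins can deliver cargo efficiently yet barely register in peroxisomes with either kind of antibody. Across biological replicates, the siRNA should appear in peroxisomes only with the signal, given that both lines contain it in total extract and recover the marker comparably. If so, keep the line. Blot the fusion separately, using a loading series to choose a heavier load than for the marker, and report both. Evidence for this behaviour is limited, so your own comparison decides.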